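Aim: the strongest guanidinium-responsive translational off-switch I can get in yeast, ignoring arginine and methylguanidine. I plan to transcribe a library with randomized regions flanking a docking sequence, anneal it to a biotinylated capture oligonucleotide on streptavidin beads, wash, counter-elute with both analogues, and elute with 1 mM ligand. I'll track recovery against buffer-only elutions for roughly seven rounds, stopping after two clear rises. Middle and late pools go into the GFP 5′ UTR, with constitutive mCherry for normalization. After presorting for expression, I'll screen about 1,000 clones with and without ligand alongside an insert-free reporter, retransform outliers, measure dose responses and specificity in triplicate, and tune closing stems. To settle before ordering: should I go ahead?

Elution from the beads reports that an RNA has left its capture oligonucleotide, which can happen without any ligand binding. Weakly annealed sequences will leak in every round, but the buffer-only comparison measures this directly. Guanidinium is also a salt and a denaturant, although 1 mM is roughly a thousandfold below denaturing concentrations and adds little ionic strength to an ordinary selection buffer. Rising recovery above buffer would therefore reasonably indicate ligand-dependent release.

The small size of the ligand raises the question of whether discrimination is achievable. Natural guanidine riboswitches show that RNA can enclose this cation and reject larger relatives. Capture selection suits the problem because it leaves the ligand untethered. Counter-elution may sacrifice some good binders, especially against methylguanidine, but that cost follows from the specificity required.

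In yeast, lower GFP could reflect general stress or altered protein handling, since millimolar guanidinium enters cells and inhibits Hsp104. If no insert were a switch, such effects should also appear in the insert-free reporter, while mCherry would correct for broad expression changes. Retransformation removes host mutations as an explanation. Inserts with upstream start codons or excessive structure could be permanently dim, but presorting removes most of these. A responsive insert might act partly through RNA stability, which would matter for a later mechanistic claim more than for finding the switch.

The largest uncertainty is that release from a bead does not guarantee obstruction of a scanning ribosome. Screening middle as well as late pools preserves diversity, and the cellular screen and stem tuning select for the desired function. About 1,000 clones could still miss rare strong switches.

The plan should go ahead as written. It is fairly unlikely that an artefact would survive these controls, although the strength of the best switch remains quite uncertain.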